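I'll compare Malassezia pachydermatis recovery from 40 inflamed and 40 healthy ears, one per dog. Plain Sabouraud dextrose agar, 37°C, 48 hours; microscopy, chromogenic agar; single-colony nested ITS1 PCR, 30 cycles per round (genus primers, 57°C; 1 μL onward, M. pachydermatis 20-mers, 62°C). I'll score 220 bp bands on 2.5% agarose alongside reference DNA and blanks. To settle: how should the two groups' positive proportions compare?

The obvious expectation is a higher positive proportion in inflamed ears. M. pachydermatis lives in many healthy canine ears at low density and multiplies when inflammation increases moisture and cerumen. A sample carrying more yeast is more likely to yield colonies by 48 hours. Some healthy ears should still be positive, and some inflamed ears negative, since otitis can also involve bacteria, mites or allergy without yeast overgrowth.

Misidentification could undo that reading. Sixty cycles of nested PCR can turn weak mispriming into a visible band, and the first round deliberately amplifies the whole genus. Could related Malassezia species be scored as M. pachydermatis? To alter the comparison, they would have to reach the PCR from an appreciable number of ears and then amplify with the inner primers at 62°C.

The culture step makes that very unlikely. The template is a single colony grown on plain Sabouraud agar. M. pachydermatis grows on this medium, whereas the other Malassezia species need added lipid. A little cerumen carried over on a swab might support marginal growth, but would rarely give a pickable colony in two days. Those species are also much less common in dog ears, and microscopy and chromogenic agar help exclude other yeasts, such as Candida. The PCR is therefore confirming an identity already largely settled by culture, and even imperfect inner primers would have almost nothing to misidentify. Reference DNA checks the band position, and the blanks monitor carryover.

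The straightforward expectation holds. With clean blanks, score the 220 bp bands as M. pachydermatis and compare positives out of 40 using Fisher's exact test, reporting the difference with its confidence interval. The size of the gap will depend on the dogs sampled, but recovery should be more frequent from inflamed ears, with a smaller positive fraction of healthy ears reflecting normal carriage.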